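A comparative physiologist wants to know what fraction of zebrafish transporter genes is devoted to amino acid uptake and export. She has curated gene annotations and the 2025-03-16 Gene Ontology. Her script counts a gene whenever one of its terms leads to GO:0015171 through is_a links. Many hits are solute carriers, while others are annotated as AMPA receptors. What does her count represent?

The AMPA receptors are the clue, since they bind glutamate but conduct inorganic ions. Their presence follows from how the count arises.

Let A(g) be the terms directly assigned to gene g, and let D(r) contain root r and its is_a descendants. The script counts g whenever A(g) and D(r) overlap.

That inference is guaranteed only if the annotation and every link along a path to r are true. Evidence codes concern the annotation alone. One false link can therefore admit every gene beneath it, however carefully each was curated, and the overcount grows with the misplaced family. Here, the release wrongly makes glutamate-gated ion channels (GO:0004970) descendants of amino acid transporters.

It follows that the repair belongs in D(r). Read each contributing term's definition, ask whether an amino acid crosses the membrane, and trace failures upward to the misplaced terms f1, f2 and so on. Then calculate:

Allowed = D(r) − [D(f1) ∪ D(f2) ∪ …]

Count g when A(g) overlaps Allowed. This preserves genes with independent transport annotations. A(g) must exclude inherited terms, or the root itself would readmit the receptors. Verify the result by tabulating gene families.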